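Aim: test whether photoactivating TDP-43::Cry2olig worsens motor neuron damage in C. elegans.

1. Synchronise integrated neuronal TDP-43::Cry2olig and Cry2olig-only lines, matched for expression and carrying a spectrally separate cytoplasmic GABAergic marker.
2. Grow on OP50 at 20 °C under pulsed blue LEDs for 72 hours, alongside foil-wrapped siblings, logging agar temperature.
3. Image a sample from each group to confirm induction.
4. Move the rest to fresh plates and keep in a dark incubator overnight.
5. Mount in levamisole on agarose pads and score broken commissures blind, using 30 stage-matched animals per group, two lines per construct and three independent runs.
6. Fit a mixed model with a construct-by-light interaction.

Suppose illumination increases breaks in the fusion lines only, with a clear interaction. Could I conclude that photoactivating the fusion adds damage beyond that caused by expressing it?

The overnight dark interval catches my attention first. Inclusions present at lights-off might be gone by morning, so I ask whether the conclusion needs them to last. It would if you were counting inclusions the next day, or attributing a morning movement defect to inclusions still in the neurons. You could then be studying recovery without realising it. Evidence on their lifetime is mixed, and either claim would need a check in your own strain. A null result would also be harder to read, because some axons might repair overnight.

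Neither difficulty applies here. You confirm induction before the dark period, score structural damage, and are asking about a clear increase. A break can outlast whatever caused it. Foil-wrapped siblings measure damage from expression alone, while expression-matched Cry2olig-only lines control for illumination and clustering of the tag. Temperature logging would expose heating, two lines per construct make insertion effects unlikely, and the separate cytoplasmic marker keeps redistribution of the fusion from looking like a break.

I would go ahead as planned. Given that interaction, you can conclude that photoactivating the fusion adds damage beyond that caused by expressing it.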